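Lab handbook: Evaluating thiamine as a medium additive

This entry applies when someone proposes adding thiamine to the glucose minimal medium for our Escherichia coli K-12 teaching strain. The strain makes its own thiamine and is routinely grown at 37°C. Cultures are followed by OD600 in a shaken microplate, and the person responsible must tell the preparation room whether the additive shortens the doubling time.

1. Choose temperatures before anything else. Pilot cultures with and without thiamine at, for example, 28, 37 and 42°C. The benefit of a vitamin can vanish at the optimum, where making it may not limit growth, so a test at 37°C alone can mislead.

2. Use thiamine-free ingredients, wash the inoculum and dilute it heavily. Traces of vitamin can hide a difference.

3. Include a thiamine synthesis mutant if available. It should grow only when supplemented, which checks the medium. Such strains need the vitamin even at the optimum.

4. Allow time = lag + doubling time × log2(target OD/starting OD), using the slower culture so that both curves can be fitted.

5. Fit ln(blank-corrected OD) against time in exponential phase. Report ln2/slope as the doubling time, with temperature and medium, since the answer may change with either.

6. Repeat independently before advising anyone. This approach comes from biotin in Staphylococcus aureus, where cooler growth can reveal a benefit. Findings vary between labs, and thiamine may behave differently, so check it in our strain.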